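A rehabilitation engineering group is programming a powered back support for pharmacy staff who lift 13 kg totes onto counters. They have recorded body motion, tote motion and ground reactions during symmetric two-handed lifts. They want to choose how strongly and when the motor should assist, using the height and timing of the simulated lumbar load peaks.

The settings inherit any error in hand force, so begin with the tote. With mass m, acceleration a, gravity vector g, total force from the hands H and surface reaction S, Newton's law gives

ma = mg + H + S.

Each hand therefore feels

F = −H/2 = −(m/2)(a − g) + S/2.

Calculating from mass alone sets S to zero. Yet S fades gradually at pickup and builds gradually at placement, so the calculation adds false load in the first and last quarters of handling. Lumbar peaks tend to rise, by up to about 25%, and slide towards the transfers. Assistance could then be excessive and mistimed.

Motion alone cannot reveal S. Before tuning, measure hand loads with six-axis handle cells, transform them into laboratory coordinates, and apply them in place of tote mass.

Because measured ground reactions contain no false load, the model needs an artificial vertical pelvis force to balance it. Require this residual's maximum to stay below 5% of peak net external force, since averaging conceals brief mismatches.

Reported effects vary between laboratories, so compare both calculations on these totes.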